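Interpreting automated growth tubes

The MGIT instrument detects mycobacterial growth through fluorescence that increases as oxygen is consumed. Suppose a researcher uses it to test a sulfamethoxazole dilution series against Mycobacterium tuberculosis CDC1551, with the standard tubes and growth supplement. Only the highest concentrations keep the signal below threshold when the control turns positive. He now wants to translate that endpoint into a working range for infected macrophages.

CDC1551 lacks a functional MetH, and these tubes contain a 7H9 base formulated without vitamin B12. The instrument is consequently watching cells that regenerate folate through the backup methionine synthase, MetE. Macrophages seem to furnish B12, which silences that backup. Folate is then believed to accumulate in an unusable methylated form, so the tube endpoint may place the working range much too high.

Set up three drug series, one unmodified, one with cyanocobalamin, and one with cyanocobalamin and 1 mM L-methionine. Duplicate the arrangement with a MetH-intact strain. Begin at 1 µM cyanocobalamin, shield it from light, and increase it until the endpoint settles, since the requirement in these tubes needs local verification. Give every series its own drug-free control. Otherwise, growth arrest from B12 alone could be scored as drug action.

Where controls grow, divide the unmodified endpoint by the B12 endpoint. Only the defective strain should give a large quotient, and a shift retained with methionine points beyond simple starvation. Span both endpoints in serum-fed macrophages, and confirm by colony counts for both strains.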